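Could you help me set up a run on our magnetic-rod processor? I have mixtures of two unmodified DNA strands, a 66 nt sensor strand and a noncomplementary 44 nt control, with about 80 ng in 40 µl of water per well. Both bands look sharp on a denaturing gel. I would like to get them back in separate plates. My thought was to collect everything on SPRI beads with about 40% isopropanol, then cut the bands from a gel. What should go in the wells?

Your collection step would discard most of the control. Short strands need considerably more isopropanol than longer ones: at 7.5% PEG, the halfway point is near 39% for 58 nt but near 48% for 37 nt. Your strands differ by 22 nt, so that steep dependence may let you skip the gel extraction. It would not separate lengths much closer than 20 nt.

1. Bind the sensor at 35% isopropanol. Expect around three-quarters of it, with a few percent of the control. Moving to 38% improves yield but brings along a tenth or more of the control.

2. Fill the wells using V = X/(0.625 − Q/100), where V is total volume, X is sample volume and Q is percent isopropanol. Bead suspension (20% PEG, 2.5 M NaCl) takes up 0.375V and pure isopropanol QV/100. Your 40 µl needs 54.5 µl of beads and 50.9 µl of isopropanol. Dispense accurately just before starting, since evaporation shifts the cutoff. Have the rods carry the beads through washing and elution.

3. Keep the binding plate and raise it to 54.5% isopropanol. The original 40 µl now gives V = 500 µl, so use deep wells and add another 133 µl of beads and 221.6 µl of isopropanol. Collect, wash and elute into a second plate. The sensor missed earlier will contaminate this fraction, so favor 38% initially if control purity matters more.

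4. Budget each strand as the amount required divided by its fractional recovery. Getting 30 ng of sensor takes about 40 ng.

5. Before committing samples, run each strand alone at 32%, 35% and 38%, and read inputs and eluates by fluorometry. Then run both fractions from a mixture on a gel. These estimates come from one bead formulation, and your instrument may shift them. Recalibrate if you move to modified strands, RNA, duplexes or buffers containing PEG.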